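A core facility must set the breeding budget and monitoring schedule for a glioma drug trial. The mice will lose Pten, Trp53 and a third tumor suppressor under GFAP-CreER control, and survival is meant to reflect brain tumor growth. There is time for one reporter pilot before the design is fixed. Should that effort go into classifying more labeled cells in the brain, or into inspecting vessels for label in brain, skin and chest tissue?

The choice follows from how a tumor comes to be observed.

**Start with its two requirements.** A lineage yields tumors through these deletions when the driver reaches it and the gene combination can transform it. An absence of tumors therefore cannot show an absence of recombination. One GFAP-CreER line, on a mainly FVB/NJ background, reaches rare skin endothelial cells. It gives no cutaneous vascular lesions with Pten/Trp53 deletion, but angiosarcoma in nearly all mice when Ptpn12 is also deleted at four to six weeks. Under other conditions this is a risk to check, since a second cancer could shorten survival independently of glioma.

**Derive the sampling rule.** Labeled brain cells are overwhelmingly of the expected lineages, and counting more of them never samples skin. The relevant quantity is the fraction of endothelial cells labeled, so cells must be selected by endothelial identity first.

**Make the measurement.** Give Rosa-tdTomato mice the trial's induction regimen, alongside uninduced and Cre-negative controls. Stain 12 µm frozen sections with anti-CD31 at 1:100 and tyramide amplification. Find vessels, search them for reporter, and resolve adjacent cells with confocal stacks. Cover several sites and mice. Signal absent from Cre-negative tissue establishes driver activity, and the same signal in uninduced animals shows that it occurs without tamoxifen.

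**Work out what zero means.** If cells are labeled independently with probability p, the chance of seeing none among N is (1 − p)^N, approximately exp(−Np). Setting this to 0.05 gives p ≈ 3/N. Thus 3,000 negative cells give a 95% upper bound near 0.1%. This describes detection for the sampled sites and regimen and is no safety threshold.

**Carry it into the trial.** Spend the pilot on vessels. If any endothelium recombines, treat it as a possible tumor source, and budget for skin inspections and necropsies that include the mediastinum before attributing deaths to glioma.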